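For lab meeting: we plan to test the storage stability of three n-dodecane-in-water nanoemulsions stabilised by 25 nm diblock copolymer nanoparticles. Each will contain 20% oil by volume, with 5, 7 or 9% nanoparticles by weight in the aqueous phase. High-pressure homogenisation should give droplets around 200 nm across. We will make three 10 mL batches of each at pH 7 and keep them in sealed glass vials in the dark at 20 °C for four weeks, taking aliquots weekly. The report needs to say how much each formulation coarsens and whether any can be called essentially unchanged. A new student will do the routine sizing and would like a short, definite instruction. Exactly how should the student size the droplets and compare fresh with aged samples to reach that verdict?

Can I simply ask for a weekly z-average from dynamic light scattering? It suits fresh 200 nm droplets, but the verdict depends on whether it would register the ways they might age.

Could free nanoparticles mislead me? Their abundance may differ between formulations, but 25 nm particles scatter far less than these droplets, so I expect little interference. Sealed, dark vials at constant temperature also make evaporation and photochemistry unlikely.

Can I rule out coarsening because dodecane is barely soluble and the particles adsorb strongly? Not entirely. Droplets this small have a high Laplace pressure, and oil can diffuse through gaps in their shells. Jammed shells may resist shrinkage while a minority of poorly covered droplets grow or merge, leaving the main peak almost stationary.

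Wouldn't the z-average reveal that minority? It might for modest growth, but micron droplets are sparse, cream out of the sampled liquid and give relatively little backscatter for the oil they hold. I would risk passing a sample with appreciable oil in a coarse tail. I need representative aliquots and a volume distribution spanning both populations.

What, then, would I tell the student? Use a laser diffraction instrument with submicron capability, booking one elsewhere if necessary. On day zero and weekly, gently invert each vial ten times, dilute an aliquot into pH 7 water to a fixed, low obscuration, and measure without sonication, keeping the stirring and Mie optical settings constant. Measure three separate aliquots. Record the volume median, D90 and percentage of volume above 1 µm, and compare each batch with its own day-zero values.

What counts as essentially unchanged? I would report each formulation's mean change and range, and require all three batches at week four to stay within 10% on both diameters and gain under two percentage points above 1 µm. Those limits are my judgement, so day-zero repeatability must be comfortably tighter.

What do I expect? I anticipate modest coarsening, appearing first in the tail. I am fairly confident this plan would detect it, but unsure whether any formulation will pass.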